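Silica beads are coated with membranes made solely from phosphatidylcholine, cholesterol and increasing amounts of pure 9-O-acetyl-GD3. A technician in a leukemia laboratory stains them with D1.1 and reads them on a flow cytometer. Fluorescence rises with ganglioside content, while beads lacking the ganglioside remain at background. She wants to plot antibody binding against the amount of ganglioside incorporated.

In general, fluorescence equals background plus lipid binding plus protein binding. The last term matters for cells because D1.1 also recognizes glycoproteins. Blots of pre-B leukemia lysates show many, including bands near 75 kDa and 100 kDa, the latter attributed to sialylated nucleolin, and protein-bound O-acetyl sugars can withstand blotting.

These membranes were assembled entirely from pure lipids, so the protein term is zero. It follows that ganglioside-dependent signal equals sample fluorescence minus the fluorescence of ganglioside-free beads. She should subtract that background from each median and plot the curve as planned.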